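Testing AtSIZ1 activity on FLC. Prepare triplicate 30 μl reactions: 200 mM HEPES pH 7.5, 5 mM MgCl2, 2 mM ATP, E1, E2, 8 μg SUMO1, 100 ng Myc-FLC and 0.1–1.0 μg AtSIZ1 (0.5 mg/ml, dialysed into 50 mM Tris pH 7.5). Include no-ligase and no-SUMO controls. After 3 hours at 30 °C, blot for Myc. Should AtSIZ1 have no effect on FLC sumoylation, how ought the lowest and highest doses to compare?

I'll start with SUMO, which passes from E1 to E2 and then onto FLC. E2 can modify suitable lysines without a ligase, so I can expect some conjugate even if AtSIZ1 contributes nothing.

Where else could the SUMO go? AtSIZ1 sumoylates itself, so more ligase might divert it. Roughly, 8 μg of SUMO1 is 700 pmol, against 4 pmol of FLC and 1–10 pmol of AtSIZ1. Even several SUMOs per ligase would consume only a small share, and 60 nmol of ATP is ample to keep recharging E2 over three hours. Substantial depletion would require extensive chain formation, which I wouldn't assume here.

Next I consider what arrives with the ligase. The doses occupy 0.2–2 μl, adding about 0.3–3.3 mM Tris at the same pH as the 200 mM HEPES. That won't shift the pH, and so little Tris should not appreciably intercept the SUMO thioesters. Topping up with dialysis buffer would remove even that difference.

Finally, FLC ends up either unmodified or in slower-migrating conjugates, whose isopeptide bonds survive sample preparation. Both forms carry Myc, while sumoylated AtSIZ1 and the other enzymes do not, so their products won't add to my signal.

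I therefore expect the lowest and highest doses to look essentially alike, with the same proportion of shifted Myc-FLC as the no-ligase control, even if that proportion is small. The shifted bands should be absent without SUMO. A reproducible rise or fall with dose would argue against AtSIZ1 having no effect.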